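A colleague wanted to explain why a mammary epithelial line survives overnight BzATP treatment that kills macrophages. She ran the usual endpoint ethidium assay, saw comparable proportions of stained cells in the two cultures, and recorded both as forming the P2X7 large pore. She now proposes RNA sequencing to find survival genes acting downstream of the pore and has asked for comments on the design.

Equal ethidium-positive fractions can come from cells with very different permeability to larger molecules. Her line may never open the large pore, leaving no downstream protection to discover. Before sequencing, she should follow ethidium and the bigger dye TO-PRO-3 by time-lapse in both cultures, with vehicle and P2X7 antagonist controls, and compare the time to first uptake. Blockable entry of both dyes would support her premise. Delayed ethidium and absent TO-PRO-3, while macrophages admit both, would redirect the project toward why pore formation is undetectable.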